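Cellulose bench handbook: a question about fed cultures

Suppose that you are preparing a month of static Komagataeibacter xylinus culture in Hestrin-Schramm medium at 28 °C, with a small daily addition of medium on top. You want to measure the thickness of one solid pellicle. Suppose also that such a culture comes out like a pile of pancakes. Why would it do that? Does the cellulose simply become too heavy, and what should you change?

The feeds submerge the floating pellicle, even at 1 mm per day, and unbonded sheets pile up. Increasing weight may contribute to the sinking, but that explanation is unproven. The remedy works regardless.

1. Select stainless steel mesh of 1 mm aperture. The pellicle grows into it and still detaches with modest loss. At 2 mm you lose more getting it off, and at 0.18 mm it rests without sticking.
2. Lock the mesh at the surface of the newly inoculated medium. The first pellicle then forms in it and cannot sink when fed.
3. Leave the mesh in position until harvest, so that the support continues. Whether ingrowth is needed, or support from beneath would suffice, remains unsettled.
4. Once the pellicle is present, give 1 mL daily for every 10 square centimetres of surface. With mesh, this sustains cohesive growth, whereas an unfed culture stops thickening within about a week.
5. Keep 4 cm free above the mesh, because a month adds nearly 3 cm of cellulose. At the end, peel it away as one slab.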